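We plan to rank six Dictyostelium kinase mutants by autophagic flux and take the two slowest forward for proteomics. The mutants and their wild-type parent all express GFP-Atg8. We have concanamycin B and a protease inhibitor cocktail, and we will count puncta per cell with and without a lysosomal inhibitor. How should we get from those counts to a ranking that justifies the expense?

A puncta count reflects a balance between structures appearing and structures being cleared. Slow the clearance and puncta accumulate, so the usual flux estimate is:

Δ = puncta with inhibitor − puncta with vehicle.

But Δ includes anything else the drug does to the count, and wild type alone cannot separate the contributions. An atg1 knockout cannot form autophagosomes, so its Δ is not canonical flux. In Dictyostelium expressing GFP-Atg8, 1 μM concanamycin B needs about two hours to clearly block flux, and that exposure mildly changes the knockout's count too. One hour does neither clearly.

It follows that the exposure should be chosen from both strains. Pilot more than one time in wild type and an atg1 knockout carrying the same reporter, with vehicle controls and independent repeats. Start with one hour of EDTA-free protease inhibitor cocktail at 2.5 times the recommended concentration, or with 1.5 hours of 1 μM concanamycin B, a compromise not established to spare the knockout.

Keep an exposure where wild-type Δ is measurable and the knockout's is negligible beside it, then rank the mutants by relative Δ.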